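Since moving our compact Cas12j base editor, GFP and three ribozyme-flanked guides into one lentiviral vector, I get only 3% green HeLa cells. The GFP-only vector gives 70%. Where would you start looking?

I'd start with the ribozymes. A lentiviral genome is an RNA, so active ribozymes in the sense orientation cut it in the producer cells before it can be packaged. With three flanked guides, you may have six cleavage sites and very little intact genome.

These are the causes I'd consider, in order:

1. The genome is cleaving itself. Replace the ribozyme array with three separate Pol III cassettes, using different promoters such as human U6, mouse U6 and H1 to limit recombination. If your editor is engineered Cas12j-8, a smaller option is one U6-driven repeat-spacer array, which it can use without ribozymes in transfected 293T cells. That may not hold at low copy in HeLa, so check editing against single guides delivered the same way. Inverting the ribozyme cassette also works in principle, although an opposing Pol II transcript can reduce titer.
2. The insert is too long or terminates early. Titer falls with length, particularly beyond about 9 kb between the LTRs. Remove any internal sense-strand polyadenylation signal, and sequence the whole plasmid to exclude rearrangements.
3. The cells are transduced but dim. GFP after an editor or IRES is often weaker, and ribozymes in its mRNA remove the cap or tail. Link GFP to the editor with a 2A peptide and transcribe the guides separately.

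For a quick first check, transfect both transfer plasmids into 293T cells. Good GFP from the new one points toward packaging, while weak GFP means expression needs attention too. The decisive test is to package the current vector, a version without the guide cassette and the GFP control side by side. Titrate on HeLa with 8 µg/mL polybrene and read by flow at 72 hours. Recovery without the cassette implicates it. If you also measure integrated copies by qPCR after about a week, plenty of copies with little GFP means poor expression. Don't rely on p24, which counts empty particles too.

Expect a somewhat lower titer than GFP alone even after the fix. If it remains unusable, split the editor and guides between two vectors. You could sort the 3% meanwhile, but check their cassette, because packaging will favor genomes that have lost the ribozymes.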